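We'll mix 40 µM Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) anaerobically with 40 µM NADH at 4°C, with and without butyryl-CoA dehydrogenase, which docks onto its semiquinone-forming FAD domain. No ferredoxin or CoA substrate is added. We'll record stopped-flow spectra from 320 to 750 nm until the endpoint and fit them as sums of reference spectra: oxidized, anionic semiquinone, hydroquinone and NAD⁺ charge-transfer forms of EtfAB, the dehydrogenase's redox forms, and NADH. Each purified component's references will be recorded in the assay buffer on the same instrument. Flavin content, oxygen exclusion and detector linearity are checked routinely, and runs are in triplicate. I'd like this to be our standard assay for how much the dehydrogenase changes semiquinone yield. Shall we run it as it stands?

Your routine checks cover oxygen, flavin content and detector response, and matching the buffer and instrument removes most ordinary differences between references and samples. Without ferredoxin or CoA substrate there is no sustained turnover, so you will be watching one NADH per EtfAB distribute its electrons. Some may reach the dehydrogenase, but you have included its redox forms to account for that.

That leaves the assumption that each flavin has the same spectrum in the mixture as in its purified protein. The dehydrogenase docks onto the very domain whose semiquinone you are measuring. Changing the hydrogen bonding and solvent exposure around that flavin could shift its bands or favour protonation to the neutral semiquinone, and your EtfAB references include only the anionic form.

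Would that matter? The anionic radical absorbs strongly near 370 nm, whereas the neutral radical is weaker there and absorbs broadly from about 500 to 650 nm. That overlaps your charge-transfer reference and any neutral radical reference for the dehydrogenase. The fit could therefore assign neutral EtfAB semiquinone to other species and report a lower yield even if the total were unchanged. With so many overlapping components, the residuals might look acceptable, and triplicates would reproduce the error. I can't say that docking does this, but nothing in the plan excludes it, and it would affect only the condition with dehydrogenase, directly mimicking the effect you want to measure.

I wouldn't adopt it as the standard assay yet. First, titrate the assembled complex anaerobically with dithionite, avoiding NAD⁺ charge transfer, to look for shifted or neutral semiquinone bands, and extend your references if they appear. Second, compare the fitted total radical with EPR spin counts on matched NADH endpoints, with and without dehydrogenase, since EPR counts both protonation states. Adopt the assay once those measurements agree.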